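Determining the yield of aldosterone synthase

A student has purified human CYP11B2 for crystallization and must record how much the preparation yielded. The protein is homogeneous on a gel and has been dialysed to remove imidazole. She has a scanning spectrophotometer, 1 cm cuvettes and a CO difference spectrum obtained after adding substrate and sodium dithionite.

Like its relative CYP11B1, this enzyme is only partially reduced by dithionite, so CO binding understates the yield. Measure it without reductant instead. Add 400 µM 11-deoxycorticosterone to roughly 1 µM protein and confirm a clean shift to about 392 nm that extra steroid cannot advance. The stock concentration in µM is A393 × dilution / 0.096, an estimate that may include inactive heme. Substituting 5 mM Cymal-5 for substrate permits complete CO complex formation in wild-type CYP11B1, but needs testing in CYP11B2. Trust it only if absolute spectra show 448 nm without 392 or 420 nm peaks.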